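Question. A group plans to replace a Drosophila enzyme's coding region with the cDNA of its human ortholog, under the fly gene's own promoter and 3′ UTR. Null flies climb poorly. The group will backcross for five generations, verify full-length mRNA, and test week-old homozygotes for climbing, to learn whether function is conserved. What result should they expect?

Model answer. The design treats native flanking sequence as a guarantee of native expression. Yet a substituted message may give less protein, so even an enzyme fit for the task can fail to complement.

The flies may therefore climb well, which would support conservation, or poorly, which could be mistaken for evidence against it. Neither outcome can be promised.

There is a worm precedent, though it covers one gene and low protein is only its suspected cause. Human PTEN between the daf-18 promoter and 3′ UTR is transcribed but resembles a null. It rescues at single copy when arranged as native promoter, GFP::T2A, PTEN and unc-54 3′ UTR, with the selection cassette retained. Those worm parts needn't transfer to flies. If climbing stays poor, the group should overexpress the cDNA in the relevant tissue of null flies, and take rescue there as a reason to redesign the knock-in's expression.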